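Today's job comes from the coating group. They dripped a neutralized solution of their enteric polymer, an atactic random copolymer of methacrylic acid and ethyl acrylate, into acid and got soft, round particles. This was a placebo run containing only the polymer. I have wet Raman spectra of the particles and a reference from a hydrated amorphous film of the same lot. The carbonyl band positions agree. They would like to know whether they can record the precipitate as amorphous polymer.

I'll assign it from the match to the film, as usual, and record it as amorphous. A matching band misleads when the substance can adopt a crystal form missing from my references, as a small drug molecule can, even within a droplet that stays round. That calls for a separate test of order across places and times. Here the only material precipitating is an atactic random copolymer, whose irregular chains cannot pack into a lattice. There is no hidden polymorph to look for, so the spectra I have are enough.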